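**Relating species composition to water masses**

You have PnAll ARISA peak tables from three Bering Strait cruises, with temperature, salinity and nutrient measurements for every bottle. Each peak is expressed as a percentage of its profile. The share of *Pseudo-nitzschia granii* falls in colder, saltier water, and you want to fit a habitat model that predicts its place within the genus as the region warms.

**Check first:** Your percentages may include other genera. PnAll amplifies *Fragilariopsis oceanica*, which favors cold, salty water. When it contributes a fraction f of the signal, every *Pseudo-nitzschia* share is multiplied by 1 − f, which can create a false habitat preference.

**Remedy:** Before modeling, calibrate fragment lengths and set aside the 190 bp *F. oceanica* peak and anything unidentified. Divide *P. granii* signal by the total from sequence-confirmed *Pseudo-nitzschia* sizes, treating bottles without targets as undefined. Fit the model, refit with unidentified peaks in the denominator, and sequence any that change the prediction.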